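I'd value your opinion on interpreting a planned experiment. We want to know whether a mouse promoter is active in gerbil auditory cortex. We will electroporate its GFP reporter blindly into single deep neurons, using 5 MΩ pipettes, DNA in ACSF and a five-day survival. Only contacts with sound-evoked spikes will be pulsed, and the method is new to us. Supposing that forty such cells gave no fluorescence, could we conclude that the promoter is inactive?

Most readers would ask whether you had been touching neurons at all, and your sound-evoked spikes answer that.

The difficulty is that you would verify each cell while it is intact, then open it in a fluid designed for its outer face. A cell in that state is exposed to the fluid's ions, which may overwhelm its own balance, though this mechanism is conjectural. If it then fails to express anything, it looks exactly like a healthy cell ignoring your construct.

ACSF is that fluid in your design. In mouse cortex, limited evidence shows it giving ordinary contacts with essentially no labelling. For gerbils that is only grounds for suspicion, but it means that forty blanks could reflect failed delivery, and you might reject a working promoter.

Make up the DNA in potassium gluconate internal solution, as recommended for mice: 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, pH 7.3, 290 mOsm. Stop the pipette when resistance gains 8–10%, and keep your spike requirement, using brief current pulses for any silent cells you wish to include. Add a red reporter with a broadly active promoter to the same plasmid, and pilot two or three animals. Red neurons should appear if delivery works, and only in those would missing green count against the promoter.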